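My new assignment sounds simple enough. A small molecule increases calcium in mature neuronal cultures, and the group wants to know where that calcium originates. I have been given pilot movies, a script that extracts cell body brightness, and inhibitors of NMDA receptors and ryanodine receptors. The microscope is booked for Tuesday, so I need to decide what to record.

What would the script miss? Even if store blockade silences every soma and MK-801 changes nothing, calcium could still be pouring through NMDA receptors. Neurites are the likely site, though that needs testing.

So on Tuesday I will keep them in focus and extract neurite, somatic, and whole-field signals separately. I will span several concentrations, because lower ones may hide influx from the soma. Before excluding NMDA receptors, I will also see whether MK-801 reduces evoked ⁴⁵Ca uptake, after subtracting its effect on resting uptake.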